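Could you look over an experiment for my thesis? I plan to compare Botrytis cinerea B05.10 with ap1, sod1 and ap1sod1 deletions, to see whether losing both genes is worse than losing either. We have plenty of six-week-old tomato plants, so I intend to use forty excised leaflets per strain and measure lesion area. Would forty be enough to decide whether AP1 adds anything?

More hosts will help you far more than more leaflets. Excised tomato largely obscures the defects of these strains. The ap1sod1 double is distinguishable from sod1 only on Arabidopsis, while ap1 alone looks normal there and is attenuated on bean and Nicotiana benthamiana. Here is my plan.

Inoculate all four strains simultaneously on your leaflets and on attached leaves of those three species. Use five plants per host, at least three sites per plant and strain, and three independent runs.

Work with ungerminated conidia at 100,000/mL. Spot 20 µL in Gamborg's B5 plus 25 mM glucose on tomato and bean. Change to B5 with 50 mM glucose and 0.3% agar for Arabidopsis. On N. benthamiana, use spore-bearing water-agar plugs on top of 10 µL of bean medium.

Measure at 60 hours and fit a model with a strain × host interaction. Within each host, compare ap1 with the parent and the double with each single mutant.

Sow the Arabidopsis first, and judge AP1's contribution from the whole panel.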